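Can a cell be full of a protein while its reporter stays dark? In mice soon after a heart attack, most fibroblasts containing the activation protein αSMA show no signal from a fluorescent reporter built to track it, probably because the reporter is slower to appear. A reporter, in any field, has a coverage of its own.

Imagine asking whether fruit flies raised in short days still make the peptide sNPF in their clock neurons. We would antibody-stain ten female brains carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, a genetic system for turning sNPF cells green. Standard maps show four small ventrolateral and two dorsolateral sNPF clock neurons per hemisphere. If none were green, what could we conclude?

The comparison sets an indirect label against a map of the molecule itself. Cells that the label never reaches will look like cells that have lost the molecule. With sNPF in place of αSMA and the driver in place of the heart reporter, we could credit short days with a disappearance that never occurred.

In fact, about zero is the ordinary expectation for females of this line, and males show under 0.5 of each type per hemisphere. The evidence is limited, and the likely cause is incomplete copying of the gene's regulation, so waiting may not help. Ten blank brains would only put the 95% upper limit on brains with labelling at 26%. To learn about the peptide, stain sNPF directly under both day lengths, identifying the clock cells with Timeless and PDF antibodies.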